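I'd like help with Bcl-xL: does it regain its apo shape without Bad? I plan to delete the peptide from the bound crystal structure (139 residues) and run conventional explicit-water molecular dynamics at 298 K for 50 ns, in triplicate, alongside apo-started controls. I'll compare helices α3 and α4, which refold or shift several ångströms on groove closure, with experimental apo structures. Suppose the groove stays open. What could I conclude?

Deleting Bad leaves the protein in a conformation already settled around a peptide. Side chains and loops can relax within nanoseconds, and an exposed hydrophobic groove may narrow quickly. Recovering the apo structure, however, requires α3 and α4 to change backbone hydrogen bonds and repack. Such changes commonly take, very roughly, hundreds of nanoseconds to microseconds or longer.

That makes your run length decisive. If closure took a microsecond on average, all three 50 ns runs would miss it about 86% of the time. Apo-started controls that stay closed would not help much, because each set could simply be trapped near its starting structure.

I would extend to multiple microsecond runs or use enhanced sampling, such as replica exchange with solute tempering, and check that both starting structures converge on the same distributions of groove width and helicity.

From the planned runs, you could conclude only that the groove did not close within 50 ns under that force field. Whether Bcl-xL regains its apo shape without Bad would remain unanswered.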